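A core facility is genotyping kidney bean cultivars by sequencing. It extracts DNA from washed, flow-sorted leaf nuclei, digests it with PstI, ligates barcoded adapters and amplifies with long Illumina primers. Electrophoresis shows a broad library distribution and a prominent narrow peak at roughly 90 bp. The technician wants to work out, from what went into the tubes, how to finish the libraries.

Remove the short product by ordinary size selection. That choice follows from considering what this reaction can amplify.

Restriction sites lie at varying distances, so genomic fragments with adapters at both ends produce a broad distribution. Adapters joined without an insert produce one length, usually about 125 to 130 bp after amplification. Primers that extend on each other can produce something shorter still. Short molecules amplify efficiently, so even a rare starting event can yield a prominent peak.

Total bean leaf DNA adds another possibility. It contains multicopy mitochondrial DNA, on which long primers apparently anneal partially to give a product near 90 bp without ligated adapters. That is when a Triton X-100 organelle depletion and annealing at 72°C are useful.

Here, however, the DNA came from washed, sorted nuclei. The mitochondria were left behind before extraction, and purified nuclear DNA is not expected to give that product. Primer dimer is the sensible reading, and the routine procedure follows.

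1. Check that each library has enough material in its broad distribution, because only that portion is useful.
2. Pool equal molar amounts based on that region. Total DNA concentration would count dimer as library.
3. Run the pool on a gel beside a ladder, excise about 200 to 500 bp and purify the slice. This window lies well above both kinds of dimer.
4. Run another trace to confirm removal, and repeat the cleanup if an appreciable short peak remains.
5. Quantify the cleaned pool and sequence it.
6. Include the usual water blank in the next batch. If dimers are costing too much yield, titrate the primers downward and use a hot-start polymerase.

Nothing in these data calls for a new extraction.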